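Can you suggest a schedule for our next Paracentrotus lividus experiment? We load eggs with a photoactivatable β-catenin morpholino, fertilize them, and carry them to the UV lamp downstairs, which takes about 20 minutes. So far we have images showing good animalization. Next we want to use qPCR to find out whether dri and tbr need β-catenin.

Take the sperm downstairs and illuminate one dish at 365 nm before fertilizing it. Your present delay allows enough β-catenin synthesis to activate dri and tbr at approximately control levels, and that protein survives the block. The embryos still animalize, so appearances would give you false confidence.

Illuminate a sibling dish at 20 minutes, and keep light-only and unilluminated injected controls. Collect RNA near 10 and 15 hours, including foxA in the qPCR to confirm knockdown. Losing dri and tbr only in the first dish shows dependence that a short burst satisfies.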